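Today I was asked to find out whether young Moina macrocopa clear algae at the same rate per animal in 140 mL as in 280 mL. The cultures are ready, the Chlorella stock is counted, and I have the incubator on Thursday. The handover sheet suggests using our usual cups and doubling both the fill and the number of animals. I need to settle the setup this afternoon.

I should scale width and depth together. Doubling the fill would double the depth-to-diameter ratio, which by itself slows the animals and reduces clearance. Widening alone would probably bias things the other way. I would see no warning in oxygen or ungrazed algae.

Choosing r = 0.4 and using D = (4V/(πr))^(1/3), I need water 7.6 cm wide and 3.1 cm deep for 140 mL, and 9.6 cm wide and 3.9 cm deep for 280 mL. This scaling is reasoned but untested, so I will check whether both volumes compare similarly at r = 0.7.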